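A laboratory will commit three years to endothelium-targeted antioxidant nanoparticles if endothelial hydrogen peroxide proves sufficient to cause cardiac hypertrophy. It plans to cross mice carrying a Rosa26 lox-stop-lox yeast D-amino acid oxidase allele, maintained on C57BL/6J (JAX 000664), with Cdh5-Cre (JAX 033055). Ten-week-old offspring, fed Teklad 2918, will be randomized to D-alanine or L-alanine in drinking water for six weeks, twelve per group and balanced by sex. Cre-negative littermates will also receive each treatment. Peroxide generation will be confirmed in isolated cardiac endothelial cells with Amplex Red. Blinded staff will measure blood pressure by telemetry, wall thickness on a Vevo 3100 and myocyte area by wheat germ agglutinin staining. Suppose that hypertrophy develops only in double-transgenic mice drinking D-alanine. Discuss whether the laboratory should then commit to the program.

The commitment depends on both how much peroxide is made and which cells make it. Assuming roughly 0.5 M D-alanine and 4 mL of water daily, a mouse ingests about 2 mmol, plausibly enough to drive the yeast enzyme despite renal clearance. Native D-amino acid oxidase in the kidney will also generate peroxide, but Cre-negative mice drinking D-alanine cover that, while L-alanine covers the solute load. Hypertension would be detected by telemetry and could be a legitimate route from endothelial peroxide to hypertrophy.

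The timing of recombination is harder to dismiss. Treatment lasts six weeks, but this constitutive Cre has roughly twelve weeks to act beforehand, beginning in the embryo. Even brief expression permanently activates the Rosa26 allele in a cell and all its descendants. Blood stem cells arise from Cdh5-expressing endothelium, so many or most leukocytes, including cardiac macrophages, should carry the oxidase. Any transient driver activity in sensory or autonomic neurons would be equally permanent, although that is less predictable.

These cells all receive circulating D-alanine, and their small mass offers little reassurance. Peroxide is consumed within roughly tens of micrometers, so local production matters most. A few thousand injured neurons supplying the heart, or activated macrophages beside myocytes, could drive remodeling. Either would produce hypertrophy only in double transgenics drinking D-alanine, exactly as supposed. Amplex Red on isolated endothelium shows that those cells make peroxide, but cannot show that their peroxide caused the growth. Endothelium-targeted particles could therefore miss the responsible cells.

The laboratory should not commit on this result alone. Expression outside endothelium is very likely, although whether it explains the hypertrophy remains uncertain. The finding should first be reproduced with an independent, inducible endothelial driver activated in adulthood, with tamoxifen given to all groups. Oxidase expression should also be checked in blood cells, myocytes and sensory and autonomic ganglia in both lines. Hypertrophy that persists with expression confined to endothelium would justify the three years.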